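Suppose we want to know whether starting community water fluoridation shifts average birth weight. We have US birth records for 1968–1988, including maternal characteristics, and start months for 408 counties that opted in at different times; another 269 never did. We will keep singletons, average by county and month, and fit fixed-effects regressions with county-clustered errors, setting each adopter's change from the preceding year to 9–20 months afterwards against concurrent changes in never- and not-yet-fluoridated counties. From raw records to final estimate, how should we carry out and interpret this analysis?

If this analysis gave a wrong answer despite flat pre-trends, I would first look at which counties served as controls. With staggered starts, a single pooled fixed-effects regression can compare new adopters with earlier ones whose effects are still evolving. Your never- and not-yet-fluoridated comparison avoids this, provided each control stays untreated throughout the relevant window.

Next I would suspect something arriving with fluoridation, such as new prenatal services or a changing population of mothers. Even a few grams of bias could matter, but it would have to track local start dates across 408 counties. That is possible, though unlikely to be systematic over such short windows, and maternal composition gives you a partial check.

Finally, water systems rarely cover whole counties. If only a third of mothers gained fluoridated water, the county effect would be about a third of the effect on those mothers. This limits interpretation, but your question concerns starting a community programme, which is what you measure.

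I would go ahead as designed. Harmonize county codes and variables across years, check that plurality is recorded in each, assign births by maternal residence, and remove multiples and implausible weights. Calculate county-month means and counts, allowing for years with sampled records. For each start month, build a dataset containing its adopters and eligible controls, using months −12 to −1 and 9 to 20. Omitting months 0 to 8 removes partly exposed pregnancies, and the twelve-month windows balance seasons. Stack these datasets and fit the adopter-by-post term with cohort-specific county and calendar-month effects, weighting by births and clustering by original county. Plot earlier leads, and compare results with and without maternal covariates, but do not adjust for gestational age, which could mediate the effect. Report the estimate in grams with its confidence interval as the short-run effect of adoption on mean singleton birth weight in adopting counties. A narrow interval around zero would exclude a sizeable county-level shift, while allowing a larger effect in individual mothers.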